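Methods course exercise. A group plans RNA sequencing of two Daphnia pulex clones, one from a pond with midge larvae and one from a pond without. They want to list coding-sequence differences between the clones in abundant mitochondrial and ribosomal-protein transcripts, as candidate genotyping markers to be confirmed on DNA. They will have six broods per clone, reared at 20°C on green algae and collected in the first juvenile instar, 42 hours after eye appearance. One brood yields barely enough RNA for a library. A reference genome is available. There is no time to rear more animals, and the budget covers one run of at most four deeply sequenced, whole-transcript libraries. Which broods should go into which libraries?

What the group will read from these libraries is the base at each position in a transcript. Expression level matters mainly because it sets coverage, and mitochondrial and ribosomal-protein transcripts should have plenty. Broods within a clone are produced asexually and are essentially identical genetically, so combining them loses almost nothing relevant to this question.

Pooling would be a concern if they wanted to estimate variation in expression among broods. Here, small differences in developmental timing, or in predator-related expression, should change read counts without changing the underlying sequence. Meanwhile, a library from one barely adequate brood risks failing, or amplifying an early copying error until it resembles a variant.

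Other things can also look like a changed base. Algae in the gut contribute their own transcripts, but these should mostly be too divergent to align well to the Daphnia reference. Reads from duplicated genes can be misplaced, RNA modifications can alter base calls, and unequal expression of two alleles can make a heterozygote look homozygous. No arrangement of broods would cure those problems, and the planned confirmation on DNA is the right place to catch them.

Mixing the clones within a library would hide the very differences they want, so the clones must stay apart. That leaves the choice of one or two libraries each. Two independent preparations let them see whether a variant recurs, and protect against a failed library, while still providing about three times the minimum RNA. A mislabeled brood should also show itself as unexpected mixed mitochondrial bases in one pool.

I would make four libraries, two per clone, each pooling three different broods from that clone, so that all twelve broods are used once. As the one precaution, I would list a candidate only when it is well covered in all four libraries and the genotype agrees within each clone but differs between them. I am confident that this allocation suits the aim, though a few candidates may still drop out when tested on DNA.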